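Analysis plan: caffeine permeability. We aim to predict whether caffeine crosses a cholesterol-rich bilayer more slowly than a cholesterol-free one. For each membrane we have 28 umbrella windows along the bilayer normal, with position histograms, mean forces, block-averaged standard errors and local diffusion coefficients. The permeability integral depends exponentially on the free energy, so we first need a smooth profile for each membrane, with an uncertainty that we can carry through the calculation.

We will fit each profile with a Gaussian process, inferring two noise variances alongside the kernel's length scale and amplitude. The observation covariance will be K + blockdiag(σf²I, σd²I), where K is the joint value and derivative covariance, σf applies to histogram free energies and σd to forces. After marginalizing window offsets, we will sample all four parameters using the leave-one-out score and broad priors on their logarithms. Block errors will serve only for comparison. They omit kernel mismatch, so imposing them can collapse the length scale, distorting the barrier and hence the permeability.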